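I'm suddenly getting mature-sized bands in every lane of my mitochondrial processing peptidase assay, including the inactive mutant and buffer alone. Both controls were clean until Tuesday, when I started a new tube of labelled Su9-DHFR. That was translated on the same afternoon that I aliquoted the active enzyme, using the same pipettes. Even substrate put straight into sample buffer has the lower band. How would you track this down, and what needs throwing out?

The new Su9-DHFR was most likely contaminated with active MPP from the shared pipettes. The band in substrate put straight into sample buffer shows that it is there before the assay starts, and a trace of enzyme could produce it during translation or thawing. Stop using that tube and all aliquots from the same translation, keeping a little for diagnosis.

The main alternative is initiation at a downstream methionine, which can give a DHFR product close to mature size, particularly with a new or degraded RNA preparation. Nonspecific clipping of the exposed presequence is less likely.

To distinguish them, translate a fresh batch using unopened reagents, clean template, filter tips and pipettes that have never handled MPP. Mix it with a little suspect substrate, about one part in ten, and compare time zero with an hour at your assay temperature. Include fresh substrate alone and a mixture with 5 mM EDTA plus 1 mM o-phenanthroline. Conversion that the chelators block points strongly to MPP. A negative result is less decisive, because the contaminant may be too dilute or no longer active.

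If the fresh translation already has the lower band, suspect internal initiation. Remake the RNA or template and return to the lysate lot and salt conditions that worked before. If the fresh batch is clean and stays clean in buffer and with the inactive mutant, you can resume.

Throw out the water, buffers, amino acid mix and lysate aliquots opened that afternoon. Expensive items such as the label and template can stay if each gives a clean product in an otherwise fresh translation. Keep unopened reagents and the active enzyme, and keep the mutant if it passes that control.

Dismantle and wash the pipette shafts with detergent, since an ethanol wipe won't reliably remove protein. In future, aliquot substrate before opening any enzyme, and run a time zero lane from every translation.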